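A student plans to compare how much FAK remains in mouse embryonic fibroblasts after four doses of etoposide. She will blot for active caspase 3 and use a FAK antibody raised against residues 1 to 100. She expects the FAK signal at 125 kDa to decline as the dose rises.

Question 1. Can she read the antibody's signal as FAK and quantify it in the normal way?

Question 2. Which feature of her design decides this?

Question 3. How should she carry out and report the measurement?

Answer 1. She should read the signal as FAK and go ahead with ordinary densitometry. Her question is how much FAK remains, and her blot measures that directly.

Answer 2. The position of the epitope decides it. Trouble arises when stressed cells are probed with a C-terminal antibody. Etoposide makes these fibroblasts produce FRNK, a 40 kDa protein that matches the end of FAK but comes from its own transcript. Because it rises while FAK falls and caspase 3 is active, it can be mistaken for a cleavage fragment. Someone interpreting that band would need to stress cells that lack FAK but retain the internal transcription unit.

Her antibody binds within the first 100 residues, far upstream of residue 693, where the shared region begins. It misses FRNK however much the cells make. She therefore needs no knockout line or FRNK transcript assay for this measurement.

Answer 3. She should follow the usual procedure.

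1. Treat matched cultures with vehicle or each etoposide dose for the same length of time, and repeat the experiment with independent cultures.
2. Collect floating cells along with attached ones, so that dying cells are represented, and lyse them on ice with protease inhibitors.
3. Load equal amounts of protein, transfer, and record a total-protein stain.
4. Probe with the FAK antibody and image within the linear range of detection. Probe for active caspase 3 in the same lysates.
5. Subtract background from each 125 kDa band and divide by the total-protein signal for its lane.
6. Divide each normalised value by the vehicle value from the same experiment and multiply by 100 to obtain the percentage remaining.

She should plot those percentages against dose, show the variation between repeats, name the antibody's epitope in the methods, and report any decline as loss of full-length FAK.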